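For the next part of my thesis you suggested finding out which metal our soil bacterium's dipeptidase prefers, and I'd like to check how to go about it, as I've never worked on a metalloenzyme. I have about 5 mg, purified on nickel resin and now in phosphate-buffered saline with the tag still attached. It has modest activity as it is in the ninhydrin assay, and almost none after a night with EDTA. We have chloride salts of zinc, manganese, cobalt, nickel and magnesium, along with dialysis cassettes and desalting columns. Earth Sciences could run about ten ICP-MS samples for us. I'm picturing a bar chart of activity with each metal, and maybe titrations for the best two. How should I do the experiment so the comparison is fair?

Strip one batch of enzyme, then add each metal back under identical conditions. Its present activity may reflect nickel from the column.

1. Cleave the His tag if possible, since it binds metals. Otherwise, confirm your main result later with untagged protein.
2. Save some untreated enzyme. Dialyse about 3 mg overnight at 4 °C against 5 mM EDTA.
3. Remove the EDTA by desalting, then dialysing into Chelex-treated 50 mM HEPES, 150 mM NaCl, pH 7.5. Use plasticware, and avoid phosphate, which precipitates several of these metals.
4. Preincubate enzyme for 30 to 60 minutes with each metal at 1, 10, 100 and 1,000 µM, maintaining those concentrations in the assay. One concentration can mislead because excess zinc often inhibits. Make manganese fresh.
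5. Measure initial rates in triplicate, including untreated, stripped and enzyme-free controls. Run standards with each metal, since metals can alter ninhydrin colour.
6. Chart each metal at its best concentration, then titrate the top two.

Use ICP-MS on untreated, stripped and the two best reconstituted samples, desalted and in duplicate, plus two buffer blanks. Ask how much protein they need first.

If nothing restores activity, strip more briefly or try 1,10-phenanthroline. Report the winner as the best activator in vitro, since cobalt often outperforms the native metal.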